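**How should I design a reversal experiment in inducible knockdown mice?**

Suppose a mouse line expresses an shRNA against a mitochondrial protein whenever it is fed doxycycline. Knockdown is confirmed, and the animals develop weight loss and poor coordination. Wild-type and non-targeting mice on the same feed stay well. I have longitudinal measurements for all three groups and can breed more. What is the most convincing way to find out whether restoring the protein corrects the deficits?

**Top answer**

Doxycycline is itself a mitochondrial stressor, because it interferes with the organelle's translation. An exposure harmless to your controls may injure mice that lack a mitochondrial protein. Simply stopping it ends that exposure and the knockdown together, so even a strong genotype × withdrawal interaction cannot tell you which mattered.

The convincing design supplies the protein while the feed stays the same.

First, introduce synonymous changes that make the cDNA invisible to your shRNA, and put it in an AAV suited to the affected cells.

Second, try a range of doses and select one that brings target tissues near normal. Watch cardiac expression, since systemic delivery can overload the heart fatally.

Third, wait for deficits, then allocate mice at random to this vector or an empty one, balancing their scores. Continue doxycycline unchanged in both. Declare this your primary comparison.

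Fourth, set up reference groups: knockdown mice taken off the drug, non-knockdown mice on it, transgenics never induced, and healthy mice injected with vector as a toxicity check.

Fifth, weigh the animals and run the rotarod for around twelve weeks. Quantify the protein in nervous tissue, heart and muscle at the start, early in recovery and at the end, together with a downstream marker and neuron counts. After withdrawal, protein can stay low for weeks in some organs while rebounding in others.

Gains with the vector despite continued dosing support rescue by the protein. Gains seen only off the drug, above all before protein rises, suggest that doxycycline contributed. Rescue is not guaranteed, and a negative result needs checks for missed cells, toxic overexpression and earlier neuronal death.

The selective toxicity rests on narrow evidence, and other groups' experience is mixed. Test it yourself by dosing animals made deficient without doxycycline. If you only need to know whether the induced syndrome can reverse, withdrawal is enough.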